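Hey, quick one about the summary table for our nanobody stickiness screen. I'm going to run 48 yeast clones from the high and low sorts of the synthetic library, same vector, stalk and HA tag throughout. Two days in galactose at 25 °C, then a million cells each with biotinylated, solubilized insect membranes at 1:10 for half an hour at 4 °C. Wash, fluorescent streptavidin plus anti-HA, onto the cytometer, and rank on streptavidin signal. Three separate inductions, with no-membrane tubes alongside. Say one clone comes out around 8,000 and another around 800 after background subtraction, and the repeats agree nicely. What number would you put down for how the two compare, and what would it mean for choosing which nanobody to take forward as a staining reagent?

The detail I'd look at is that you're ranking on streptavidin alone, because that signal depends on how much nanobody each cell displays as well as how sticky it is. A clone that barely reaches the surface can look beautifully clean, and it would do so in all three inductions.

For display to explain this whole gap, though, the 800 clone would need roughly a tenth as much nanobody on its surface as the other. With the same scaffold, vector, stalk and induction, differences of roughly two- or threefold among displaying cells are plausible, but tenfold would mean an unusually poor displayer. Even a threefold difference in the unfavourable direction would leave the high clone about three times stickier. You also have anti-HA in the same tubes, so a poor displayer would be obvious. Take the streptavidin medians from the same HA-positive window and list HA beside them. That could reorder close neighbours in the table, but it is unlikely to reverse this pair.

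I'd put down about tenfold higher membrane-reagent binding for the 8,000 clone, with the spread across your three inductions. Label it as a relative score on yeast, since many nanobodies on one cell can hold the reagent together, and the ratio won't convert directly into an affinity or a fold change in staining background.

For a staining reagent, the 800 clone is the better bet, as it is less likely to stick to unrelated membranes and proteins. Provided it binds your intended target well, take that one forward and titrate the purified nanobody on target-positive and target-negative cells to set its working concentration.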